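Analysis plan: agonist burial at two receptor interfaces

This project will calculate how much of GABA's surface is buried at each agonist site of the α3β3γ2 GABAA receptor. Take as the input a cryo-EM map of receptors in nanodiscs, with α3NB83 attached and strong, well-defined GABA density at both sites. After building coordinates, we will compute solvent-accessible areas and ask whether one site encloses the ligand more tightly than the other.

Both sites will be treated as occupied. A burial calculation would be unsupported if a pocket were closed but lacked visible ligand, as happens when α3NB83 is added to this receptor before GABA. Our input has well-defined agonist density at each site, so that concern does not apply, regardless of how the sample was mixed. No extra occupancy experiment is needed. We will fit and refine two GABA molecules, validate them routinely, and calculate both buried areas with the same probe radius.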